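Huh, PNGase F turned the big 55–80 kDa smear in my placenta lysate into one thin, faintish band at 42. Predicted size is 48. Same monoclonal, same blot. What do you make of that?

That's most likely your protein with its N-glycans removed. Running at 42 kDa is plausible, since predictions often include a cleaved signal peptide or propeptide, and hydrophobic membrane proteins run fast. Check the mature chain's mass in UniProt.

A collapsed smear should look stronger, though, so if loading was equal, consider these causes:

1. Boiling may have aggregated the protein. Look for signal near the well, and try denaturing at 37 to 50 °C.
2. The monoclonal may bind less well after digestion, which also converts glycosylated asparagines to aspartate. Try an antibody to another region, which would confirm identity too.
3. Placental proteases may have degraded it, so add inhibitors.

Run a mock digest without enzyme beside untreated lysate. A fading smear implicates heating or proteases, while an intact one points to the epitope.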